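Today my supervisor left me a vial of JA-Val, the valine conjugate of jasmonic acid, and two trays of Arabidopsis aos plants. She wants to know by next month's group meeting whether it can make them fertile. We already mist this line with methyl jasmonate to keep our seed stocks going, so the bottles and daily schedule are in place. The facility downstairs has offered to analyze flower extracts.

Borrowing our misting routine could hand me a false negative. It suits methyl jasmonate, but free jasmonic acid rescues weakly that way, and JA-Ile, the actual hormone, hardly at all. My first job is therefore to get repeatable seed set from JA-Ile, perhaps by pipetting into buds, though that is only an idea. Then JA-Val gets precisely the same treatment alongside it. I cannot shortcut this downstairs, since finding JA-Val in ground-up flowers would not place it in the anthers on time. If neither compound rescues, I will report the question as open.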